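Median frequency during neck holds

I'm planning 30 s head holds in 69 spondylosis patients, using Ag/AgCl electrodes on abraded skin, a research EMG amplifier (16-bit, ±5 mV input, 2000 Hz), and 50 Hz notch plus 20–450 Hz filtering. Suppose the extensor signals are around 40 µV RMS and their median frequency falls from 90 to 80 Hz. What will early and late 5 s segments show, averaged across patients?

A 40 µV signal uses little of a ±5 mV range, so it is worth checking the noise floor. Sixteen bits across 10 mV gives steps of about 0.15 µV and quantisation noise of about 0.04 µV RMS, which is negligible. Amplifier and electrode noise on abraded skin might be roughly 1 to 3 µV RMS, still under 1% of the signal power. It would have to be several times larger to pull the median appreciably upwards or mask its decline.

The filters also shape the spectrum. The 20 Hz high-pass and 50 Hz notch both remove power below the median, nudging it upwards, and slightly more power moves into those regions with fatigue. A narrow notch should shift the median by roughly 1 to 2 Hz, however, and most of that shift is shared by the early and late segments. It would not erase a 10 Hz fall. Sampling at 2000 Hz comfortably covers your passband.

Cardiac pickup can add low-frequency power at the neck, but with closely spaced bipolar electrodes over the extensors, the residue after high-pass filtering should be small beside 40 µV of sustained activity. To distort the change materially, it would need to be a substantial share of the power, which would show as obvious beats in the traces.

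You should see the decline clearly, with a group median frequency near 90 Hz early and near 80 Hz late, a fall of about 11% consistent with myoelectric fatigue. If 90 and 80 Hz are the exact endpoints of a linear decline, the first and last 5 s will average about 89 and 81 Hz, because they are centred at 2.5 and 27.5 s. Individual estimates will scatter by a few hertz, but averaging across 69 patients should leave the shift well resolved. Your setup is suitable as planned.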